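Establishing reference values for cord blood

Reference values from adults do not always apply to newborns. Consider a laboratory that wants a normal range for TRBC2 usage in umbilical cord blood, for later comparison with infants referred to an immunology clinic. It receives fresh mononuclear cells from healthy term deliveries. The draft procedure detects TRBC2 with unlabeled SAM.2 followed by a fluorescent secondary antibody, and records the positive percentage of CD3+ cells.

The detail that matters is that the entire range would rest on an indirect SAM.2 stain. This can leave TRBC2+ cells too dim to count, so that a true value near 60% may read as low as about 40%. Because the shortfall differs between donors, the range could be both too low and too wide. Other clones, such as JX1.1 or KFNM, can separate the cells clearly. Results vary by laboratory, however, and may not carry over to cord blood, so verify the reagent locally.

1. Stain several healthy samples with the candidate anti-TRBC2, directly conjugated JOVI.1 against TRBC1, CD3, TCRγδ and a viability dye.
2. Compare JOVI.1 alone with JOVI.1 in the full panel to exclude loss of signal. Make sure any secondary antibody binds no other panel member.
3. Gate lymphocytes, singlets, live cells and finally CD3+TCRγδ− cells.
4. Display the two chains against each other. Accept the stain when there are two well-separated populations, around 1–2% of cells carry both signals and about 3% or fewer carry neither. The TRBC2+ percentage should lie within a few points of the TRBC1-negative percentage. A believable average is not enough.
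5. Where TRBC1 is well resolved but many cells carry neither signal, try another TRBC2 reagent. Calculating TRBC2/(TRBC1 + TRBC2) does not repair the data, because the omitted cells come mainly from one group.
6. Once the stain passes, record 100 × TRBC2+ cells / all cells in the αβ gate.

If no reagent passes, healthy samples with two clean TRBC1 peaks allow a fallback. Cut at the valley and report the percentage of αβ T cells below it as inferred TRBC2 usage. This omits double positives, and stray γδ cells or missed TRBC1+ cells raise it.

The referred infants will still need validated staining of both chains. In patients, TRBC1 alone can yield false dim subsets even without cancer, and activated or malignant cells may lose surface receptor.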